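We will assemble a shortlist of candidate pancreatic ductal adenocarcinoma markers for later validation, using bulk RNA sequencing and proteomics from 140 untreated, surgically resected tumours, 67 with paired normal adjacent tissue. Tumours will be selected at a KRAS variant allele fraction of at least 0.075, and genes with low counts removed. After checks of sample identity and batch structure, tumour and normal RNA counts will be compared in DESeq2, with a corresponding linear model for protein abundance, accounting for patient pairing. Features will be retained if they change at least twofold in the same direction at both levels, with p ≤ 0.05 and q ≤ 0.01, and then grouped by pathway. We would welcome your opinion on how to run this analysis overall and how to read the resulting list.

The meaning of each fold change depends on which cells are being compared. For a heterozygous mutation in diploid cells, a KRAS allele fraction of 0.075 corresponds to roughly 15% cancer cells. A qualifying tumour can therefore be about 85% fibroblasts, immune cells and residual pancreas. Normal pancreas, by contrast, is roughly 80–90% acinar, with only a small ductal component.

These differences easily exceed the twofold threshold. If fibroblasts rise from an illustrative 5% to 40%, their products rise about eightfold without any change per cell. A fall in acinar content from 80% to 10% gives an eightfold decrease. Ordinary ductal genes could rise sixfold simply because duct-like cells increase from 5% to 30%. Such shifts affect both RNA and protein and recur across patients, so pairing, concordance and stringent q values will all retain them.

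Normalisation adds a related problem. Digestive enzymes take up a large share of normal pancreatic reads. If that share is half, losing them doubles every other gene's relative abundance. DESeq2's median-ratio method largely handles this, but protein scaling needs to be similarly robust, and neither corrects for cell composition.

As planned, the list will likely be dominated by stromal gain, acinar loss and ductal identity, with cancer-specific changes mixed in. It should be read as tumour-tissue differences, and enrichment of matrix or immune pathways does not establish their activation in cancer cells. Run the 67 pairs as the primary comparison, using the other 73 tumours to check consistency. Estimate composition by histology and deconvolution, and report results with and without adjustment, since adjustment can also remove real cancer signal. Prioritise candidates that rise with tumour purity and exceed levels in normal ducts, then establish their source by single-cell data or immunostaining. Stromal candidates may still be useful markers, but they particularly need testing against chronic pancreatitis.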